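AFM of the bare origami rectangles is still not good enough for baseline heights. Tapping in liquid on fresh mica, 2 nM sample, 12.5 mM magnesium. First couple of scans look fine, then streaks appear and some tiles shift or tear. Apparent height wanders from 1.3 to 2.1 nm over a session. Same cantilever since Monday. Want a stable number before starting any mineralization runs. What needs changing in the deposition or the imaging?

My best bet is a worn or contaminated tip, with force creeping up as the drive amplitude drifts. Good first scans suggest the deposition is basically fine. I'll fit a fresh, soft cantilever (about 0.1 N/m), clean the holder and allow 20 to 30 minutes to settle in buffer. Then I'll use a free amplitude of a few nanometers and a setpoint near 90%, rechecking between images.

Moving to an unscanned area should separate the causes. Intact tiles there mean scanning is doing the damage. If tiles still slide under a new, gentle tip, adhesion is weak, so I'll deposit for five minutes, rinse with filtered magnesium buffer and add 1 to 2 mM nickel chloride in EDTA-free imaging buffer. If everything worsens as the drop shrinks, evaporation is changing the salt and the cell needs covering. PeakForce at 100 pN or less is the fallback.

For the baseline, I'll take first scans of fresh areas, flatten with the tiles masked and measure at least 30 tiles on each of three depositions. About 2 nm is expected, while 1.3 nm suggests compression. Once the first and last fields agree within roughly 0.2 nm, I can start mineralizing, keeping the same imaging buffer and force for coated tiles, since both affect apparent height.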